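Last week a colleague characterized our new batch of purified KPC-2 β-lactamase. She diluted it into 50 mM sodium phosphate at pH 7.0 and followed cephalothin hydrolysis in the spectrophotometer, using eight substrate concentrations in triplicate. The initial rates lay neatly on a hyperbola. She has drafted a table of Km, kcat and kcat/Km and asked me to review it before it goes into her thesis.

As drafted, the table would overstate Km and understate kcat/Km severalfold, although kcat should be about right. Phosphate is a competitive inhibitor of KPC-2, with a Ki near 7 mM. Since Km,app = Km × (1 + [phosphate]/Ki), her buffer predicts roughly an eightfold inflation. Inhibitor IC50 values would be raised too. Her neat fit offers no reassurance, because competition leaves the curve hyperbolic.

I recommend repeating the measurements in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA, adjusted to pH 7.0 at the assay temperature. Phosphate carried in with the enzyme should stay below 0.5 mM. Simply dividing her Km by eight would be unsafe, as the actual bias depends on conditions.

To check for interference, she should collect replicated saturation curves at several buffer concentrations from 10 to 100 mM, holding pH fixed and equalizing ionic strength with NaCl. A rising Km with a steady kcat indicates competition. Her existing numbers can stay in the thesis if she labels them as apparent values in 50 mM phosphate.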